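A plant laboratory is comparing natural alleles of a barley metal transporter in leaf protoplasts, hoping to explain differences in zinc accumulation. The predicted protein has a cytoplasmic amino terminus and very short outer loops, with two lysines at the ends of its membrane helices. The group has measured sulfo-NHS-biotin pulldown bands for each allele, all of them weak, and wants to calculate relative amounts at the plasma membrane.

Both external lysines sit at the lipid boundary, where the reagent may scarcely reach them. If N molecules are at the surface and each is labeled with probability p, recovery follows Np. A tiny p yields weak bands even for large N, and normalizing to input does not remove it.

A model only suggests this, so compare labeling of known surface-localized and ER-retained versions of this same transporter. Unless they separate well and the alleles preserve exposed lysines, measure something independent of p.

Fluorescence from a C-terminal mCherry fusion qualifies. Coexpress a green plasma membrane marker and image blindly chosen protoplasts confocally, including both controls, with constant settings and threshold rules. Let A be total above-threshold marker intensity, representing the membrane. Let C be the part of A in pixels where mCherry also passes threshold. Delivery adds such pixels, so C/A, the thresholded Manders coefficient, rises with it.

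Compare mean ratios across independent transfections, relying only on large differences. Nearby cortical ER can also overlap the marker, so confirm by blotting isolated plasma membranes, normalized to the plant plasma membrane H⁺-ATPase, with the retained control and an ER marker revealing contamination.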